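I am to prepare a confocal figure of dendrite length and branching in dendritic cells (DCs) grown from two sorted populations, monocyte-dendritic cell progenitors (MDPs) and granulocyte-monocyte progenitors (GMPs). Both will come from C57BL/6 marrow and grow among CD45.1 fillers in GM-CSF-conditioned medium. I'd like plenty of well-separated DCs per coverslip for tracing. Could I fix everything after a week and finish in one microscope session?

Fixing everything then would give me good MDP coverslips and very few GMP-derived DCs to trace. Under these conditions, DCs from MDPs reach their peak inside a week, while the GMP wave crests after week two. I'll fix MDP progeny around day 7 and GMP progeny on day 21, a practical date rather than a proven optimum. Until then, the wells get a half change of GM-CSF medium every three to four days.

Why are GMPs so slow? That is unresolved. They might have intermediate stages to get through, or their descendants might be waiting for signals from the older culture. My booking doesn't depend on the answer, because either explanation calls for a longer culture.

I'll trace only CD11c+ MHC II-high cells bearing the donor's CD45.2. Shape differences between day 7 and day 21 could come from age as well as ancestry, so I'll also hold some MDP wells for the late session. I'm reserving the confocal twice, two weeks apart, with both lineages on the second date.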